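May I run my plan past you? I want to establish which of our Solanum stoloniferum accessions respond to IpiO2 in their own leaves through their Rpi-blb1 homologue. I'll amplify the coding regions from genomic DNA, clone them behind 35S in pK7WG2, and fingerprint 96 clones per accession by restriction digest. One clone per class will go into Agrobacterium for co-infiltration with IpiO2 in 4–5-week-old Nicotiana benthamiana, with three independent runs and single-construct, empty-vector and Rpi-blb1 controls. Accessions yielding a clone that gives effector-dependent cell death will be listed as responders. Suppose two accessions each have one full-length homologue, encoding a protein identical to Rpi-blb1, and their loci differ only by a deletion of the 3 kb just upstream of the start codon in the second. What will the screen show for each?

Let's draw the two loci and mark what we actually clone. We take the start codon through to the stop, so the 3 kb deletion lies outside our insert. Provided the primer sites survive, both accessions give us the same protein behind the same 35S promoter. If the forward primer sat upstream, the second would simply fail to amplify, but we are amplifying coding regions.

This kind of transient assay was built to ask whether a protein can recognise an effector. Using it to classify plants silently assumes that each gene is expressed in its source. That is reasonable for a gene traced from a resistant plant, but genomic DNA from unselected accessions yields silent copies just as readily. Our second accession has lost its proximal promoter, normal transcription start and 5′ untranslated region. Neighbouring sequence could conceivably drive it, but little or no useful expression is much more likely, and our vector supplies exactly what it lacks.

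Could 35S overexpression also create recognition that isn't real? It can exaggerate weak interactions or cause autoactivity, but these proteins are identical to Rpi-blb1, which does recognise IpiO2, and our single-construct controls would expose autoactivity. That doesn't change the prediction.

So both accessions will give the same fingerprint class and the same IpiO2-dependent cell death, matching the Rpi-blb1 control, with the negative controls clear. We will list both as responders. The first probably is one, while the second is probably a false positive whose own leaves don't respond through this gene. None of our controls can separate them.

To answer the question we set, we should express IpiO2 directly in each accession's leaves, alongside empty vector and a positive cell-death control, and check homologue transcripts by RT-PCR. Testing clones with their native upstream regions would then tie the difference to the deletion.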